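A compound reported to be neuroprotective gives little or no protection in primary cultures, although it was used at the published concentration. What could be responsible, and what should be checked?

Most likely the published concentration doesn't give the same effective exposure in your cultures, since albumin binding, cell density, maturity and glial content all shift the useful range. Run half-log steps from 30-fold below to 10-fold above it, with and without the insult to expose toxicity, and measure a marker of target engagement.

If the marker doesn't move, make fresh stock, look for precipitation and confirm that your cells express the target.

If it moves without protection, the insult may be too harsh or treatment too late. Aim for 30 to 50% death, match the published pretreatment time and include a known protectant, such as MK-801 for NMDA toxicity. If that control works, try an unrelated compound against the same target to see whether the mechanism applies in your model.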